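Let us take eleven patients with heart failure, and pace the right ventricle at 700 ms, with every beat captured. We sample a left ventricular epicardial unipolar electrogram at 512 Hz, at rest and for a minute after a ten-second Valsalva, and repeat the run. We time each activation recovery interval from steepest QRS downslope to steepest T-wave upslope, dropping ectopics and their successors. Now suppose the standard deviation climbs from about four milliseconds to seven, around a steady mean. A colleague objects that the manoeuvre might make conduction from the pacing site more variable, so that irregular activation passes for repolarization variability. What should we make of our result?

I picture myself as a myocyte under that electrode. At rest, a wavefront reaches me every 700 ms, and I repolarize a fairly constant time later. During the strain, the ventricle fills less, I am stretched less, and sympathetic drive rises. On release, blood returns, pressure overshoots and the reflex unwinds over tens of seconds. My pacing rate never changes, but my load, calcium cycling and repolarizing currents do, and I am still responding during the recorded minute.

Now suppose the wavefront reaches me three milliseconds late. My upstroke is late, and so is my recovery. Because the interval starts at my own activation, the travel time from the pacing site subtracts out. The delay does alter my preceding diastolic interval, so it could act through restitution. However, going from four to seven milliseconds requires an independent contribution of about 5.7 ms, the square root of 49 minus 16. With a restitution slope of roughly 0.1 to 0.3 at this rate, my diastolic interval would need to fluctuate by around 20 ms or more. That is implausible with steady capture and ectopics excluded, as is a change in activation sequence large enough to do it through my coupling to neighbours.

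Could the electrode misreport me? Sampling every two milliseconds adds only about 0.8 ms of error to the interval, in both conditions. Deeper breathing after release could move the heart and blur the T-wave upslope, but it would have to add nearly six milliseconds of timing error, which should show as visibly unstable waveforms.

I would read this as a real increase in beat-to-beat variability of local repolarization after Valsalva, with mean duration unchanged. Variable conduction is an unlikely explanation, and plotting stimulus-to-activation times from the existing recordings should satisfy the colleague. The result does not separate autonomic from mechanical causes, since the cell experiences both.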